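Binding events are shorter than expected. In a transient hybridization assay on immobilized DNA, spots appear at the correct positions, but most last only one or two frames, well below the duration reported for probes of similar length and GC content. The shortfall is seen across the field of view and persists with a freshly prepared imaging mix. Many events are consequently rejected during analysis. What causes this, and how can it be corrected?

The likeliest explanation is that the duplex is less stable under your conditions than under the published ones, with photobleaching the main alternative. A fresh mix excludes a one-off preparation error, but not an unsuitable recipe or a bad stock. To separate the two, record at one quarter of the laser power with the same exposure, lowering the detection threshold as needed. If event durations are unchanged, the probe is dissociating. If they lengthen, the dye is bleaching or blinking.

For fast dissociation, compare your salt and temperature with the published values. Typical buffers contain 500 to 600 mM NaCl or about 10 mM magnesium chloride, so ordinary PBS can give much shorter events. Measure the temperature at the sample, because a few degrees of warming can halve the dwell time. Raise the salt, cool to about 20 to 22 °C, and omit any formamide.

If the duration depends on power, use the lowest intensity that gives reliable detection. For Cy5 and similar dyes, include an oxygen scavenger and 1 to 2 mM Trolox, seal the chamber, and leave out thiols, which promote blinking. Replace the scavenger enzyme if the stock is old.

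If neither change helps, examine the sequence. Length and GC content predict lifetimes only roughly, and stacking, dye position or a competing target hairpin can shift them severalfold. Confirm that the probe is fully complementary to the strand actually immobilized. Extending the duplex by one base pair usually lengthens dwells several times and is the most dependable fallback. Raising the probe concentration will only make events more frequent.

Also inspect some raw traces, since a threshold set too high can split one long event into several short ones. In that case, lower it and bridge single-frame gaps. Aim for a mean dwell of at least five frames, shortening the exposure if the signal allows, rather than accepting single-frame events, which admits nonspecific binding.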